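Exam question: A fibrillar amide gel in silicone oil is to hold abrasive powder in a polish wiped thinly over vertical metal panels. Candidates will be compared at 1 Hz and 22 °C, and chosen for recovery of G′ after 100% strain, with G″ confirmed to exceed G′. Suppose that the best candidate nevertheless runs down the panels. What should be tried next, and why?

Model answer: The selection treats two very unequal deformations as equivalent because both cause flow. However, the same liquid-like response can accompany quite different amounts of damage. Slight disruption probably leaves long strands that soon reconnect, whereas severe disruption leaves fragments that rebuild poorly.

The rheometer supplies the slight disruption here, and the cloth the severe one. The test would then overrate the polish, and reformulating against it could produce another failure. A better candidate might already have been passed over.

The next step is to retest all candidates up to about 700%, since a fibrillar gel that flows and heals at 100% may hardly heal after several hundred percent. Fresh samples, with abrasive included, should receive either 100% or 700% for 10 minutes, followed by 50 minutes at a linear probe strain, for three or four cycles. Recovery is 100 × recovered G′ / original G′. If this explanation is right, the failed polish should recover poorly only at 700%, and should still do so between roughened plates. Its replacement should be chosen chiefly on recovery at that strain.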